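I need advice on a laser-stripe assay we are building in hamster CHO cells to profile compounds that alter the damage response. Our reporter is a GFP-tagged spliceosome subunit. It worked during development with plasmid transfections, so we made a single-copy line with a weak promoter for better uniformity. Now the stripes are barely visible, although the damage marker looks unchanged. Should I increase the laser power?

Leave the power alone until you have tested expression. Your new line may make so little reporter that splicing occupies nearly all of it. Transfection probably provided an excess that could move within minutes, and harsher irradiation would not restore that excess.

Transfect extra reporter into the line and relate stripe strength to brightness before irradiation. Roughly two to four times the present level is a sensible starting point. In parallel, expose untransfected wells for an hour to vehicle, DRB at 50 μM or spliceostatin A at 100 nM.

Acquire immediately, remove background, and compute (stripe after/stripe before) divided by (nucleus after/nucleus before). Set your threshold from unirradiated areas and confirm that plain GFP is not recruited.

Rescue by extra reporter and by each inhibitor points toward a shortage of free protein. This is an extrapolation to CHO cells, so verify release through faster photobleaching recovery in undamaged nuclei.

If it holds, choose a moderately brighter clone. Also counterscreen your hits for transcription and splicing inhibition, since either could strengthen stripes merely by freeing reporter.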